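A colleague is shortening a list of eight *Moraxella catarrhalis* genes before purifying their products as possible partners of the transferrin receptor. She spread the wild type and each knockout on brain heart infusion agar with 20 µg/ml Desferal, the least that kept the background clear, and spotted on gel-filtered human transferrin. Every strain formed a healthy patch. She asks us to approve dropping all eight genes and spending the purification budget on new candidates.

Keep all eight until they have been retested under conditions where a mutant lacking the receptor, TbpA, fails to grow. At 20 µg/ml, even that mutant can match wild type, so her screen could have discarded the receptor itself. Transferrin probably sheds iron that other transporters collect. That explanation is inferred, but gel filtration does not prevent the growth.

She should run wild type and a tbpA deletion at 10, 20, 30, 40 and 50 µg/ml Desferal. The usable concentrations are those giving a strong wild-type patch and no mutant patch. Expect roughly 30–50 µg/ml, although her own plates must decide. She should then repeat the eight knockouts at the lowest and highest usable concentrations, always alongside the tbpA strain.

Knockouts that fail at both ends deserve first call on the budget, once complementation restores their growth. Those that fail only at the top probably have an indirect defect, as happens with loss of the iron transporter CopB. Those that grow normally at both ends can reasonably leave the list.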